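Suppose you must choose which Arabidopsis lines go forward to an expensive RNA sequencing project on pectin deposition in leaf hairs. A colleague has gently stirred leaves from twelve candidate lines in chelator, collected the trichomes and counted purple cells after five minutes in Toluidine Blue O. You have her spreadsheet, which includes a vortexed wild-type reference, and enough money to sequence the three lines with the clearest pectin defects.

Restain for about an hour before you rank anything. Your whole sequencing budget rests on pale meaning low in pectin, and at five minutes even normal stirred trichomes are mostly pale. The vortexed reference has already colored by then. We think rough treatment opens the wall to dye, though that has not been demonstrated. Choose from this spreadsheet and you may simply be paying to sequence your least permeable lines.

So prepare a stirred wild type as well, wash everything into phosphate-buffered saline, and incubate in the dark at a final dye concentration of 0.01%. How do you know you have waited long enough? Look at 5, 30, 60 and 120 minutes, find a time when the pinkish purple fraction has flattened out in every line, and use it for all of them.

Now, which lines earn a place? Shortlist those that remain weak after the long incubation and also stain poorly with Ruthenium Red. Confirm the deficit chemically, and then order your sequencing, even if fewer than three qualify.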